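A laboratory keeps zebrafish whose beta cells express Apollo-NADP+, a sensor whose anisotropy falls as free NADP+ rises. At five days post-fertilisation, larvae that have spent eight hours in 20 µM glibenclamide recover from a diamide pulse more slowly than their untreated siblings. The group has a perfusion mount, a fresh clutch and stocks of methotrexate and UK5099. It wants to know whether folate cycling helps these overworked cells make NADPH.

Keep all eight hours of glibenclamide, but add 50 µM methotrexate or vehicle only for the last hour, staggering larvae to preserve both intervals. Adding the drugs together can give a false negative. Stress appears to enlarge the NADP+ pool, and prolonged methotrexate may prevent this by inhibiting NAD kinase. Shortening the stress risks missing the adaptation.

Include unstressed controls, an eight-hour co-treatment arm and a final-hour 200 µM UK5099 arm to confirm that slowing is detectable. Use 10 to 15 larvae each.

Record five minutes of baseline, five in 10 mM diamide and ten of washout. Fit each phase separately, leaving the recovery endpoint free. With r as anisotropy, calculate the plateau shift, r(20 min) − r(5 min), and the time to half of each larva's own recovery. Expect late methotrexate to lower the plateau in stressed larvae with little change in half-time, so rate alone would miss it.

Compare absolute baselines and diamide drops across groups. The NAD kinase explanation is inferred, so measure NADP pools before asserting it.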